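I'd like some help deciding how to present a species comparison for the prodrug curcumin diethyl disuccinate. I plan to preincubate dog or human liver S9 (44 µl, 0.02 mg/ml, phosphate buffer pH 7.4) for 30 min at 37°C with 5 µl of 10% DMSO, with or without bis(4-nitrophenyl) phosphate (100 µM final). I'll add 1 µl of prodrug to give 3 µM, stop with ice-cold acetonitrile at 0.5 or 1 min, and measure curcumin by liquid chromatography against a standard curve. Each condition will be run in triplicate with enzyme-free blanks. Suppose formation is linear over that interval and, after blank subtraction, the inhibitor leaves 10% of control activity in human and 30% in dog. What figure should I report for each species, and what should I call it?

During preincubation, the enzymes spend 30 minutes warm, dilute and in about 1% DMSO. Solvent could alter their activity or the prodrug's breakdown, but it is equally present with and without inhibitor, and the blanks remove chemical hydrolysis. To distort the ratios, it would have to suppress sensitive and resistant esterases very unequally, which is unlikely at this concentration. Meanwhile, the inhibitor has ample time to modify susceptible active sites covalently.

Once added, the prodrug must lose two ester groups before it registers as curcumin. Substantial accumulation of the monoester could exaggerate inhibition, but would produce a lag, whereas formation here is linear. The curcumin then spends at most a minute in buffer before quenching, so its degradation should be small and proportionally similar in both conditions.

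The figures to report are therefore 90% for human and 70% for dog, calculated as 100 × (1 − inhibited rate/vehicle rate) after blank subtraction. They should be called "percentage inhibition of curcumin formation by 100 µM bis(4-nitrophenyl) phosphate", or the inhibitor-sensitive fraction, with absolute control rates alongside. They support a predominant role for carboxylesterases in both species, although the inhibitor is not selective enough to make them exact enzyme contributions.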